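A hasty reader takes outward current in a chloride-free neutrophil recording to be carried entirely by cations. Yet gluconate, the usual replacement for chloride, still passes through the cell's anion channels, so a supposedly silenced current inflates the measurement.

Periodate-treated glycoprotein is similarly mistaken for sugar-free material. Some sugars survive the oxidation, and one sugar-binding receptor can even bind better afterwards, possibly because inner sugars become exposed. In both cases, something merely diminished is counted as absent.

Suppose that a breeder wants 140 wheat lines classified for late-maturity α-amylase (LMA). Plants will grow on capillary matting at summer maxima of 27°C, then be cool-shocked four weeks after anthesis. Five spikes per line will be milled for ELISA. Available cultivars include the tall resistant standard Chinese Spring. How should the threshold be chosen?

"Resistant", like "chloride-free" or "oxidised", does not guarantee a zero. Chinese Spring's label comes from unshocked screening, and any response to chilling would lift a threshold based on it, admitting susceptible lines. The resemblance is one of logic, since the mechanism in wheat is unsettled.

Tall standards with resistance at LMA-1 on chromosome 7B can express LMA after a summer shock. Although warmth alone suppresses LMA in semi-dwarfs, warmth before a shock can amplify it and change rankings. Findings vary among laboratories, so test this locally.

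Choose Hartog and Janz, which usually remain low after shock. Replicate all controls with and without chilling, including susceptible tall and semi-dwarf lines. Accept each run only if both negatives stay near their unshocked readings and the shocked susceptibles clearly exceed them. From the shocked Hartog and Janz alone, take mean log optical density plus three standard deviations as a working threshold.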